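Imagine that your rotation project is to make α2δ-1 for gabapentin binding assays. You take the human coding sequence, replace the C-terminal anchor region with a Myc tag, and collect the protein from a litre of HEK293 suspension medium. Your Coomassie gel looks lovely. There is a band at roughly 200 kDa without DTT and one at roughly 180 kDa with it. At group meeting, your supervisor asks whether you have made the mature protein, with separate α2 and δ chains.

You will want to say yes. You have learned that a single chain generally runs more slowly once reduced, and here is a band running faster, by just about one δ. But this protein can do exactly that with its backbone intact. We don't know why. So give your supervisor the two apparent sizes, say that they cannot establish processing, and add that the preparation is probably mostly uncleaved, perhaps with a little cleaved material.

Now, how do you find out? You ask whether the reduced protein still has its tail, and whether it still weighs the same.

Start on paper. If truncated δ leaves, it takes about 11 kDa of polypeptide with it, plus its sugars.

Next, run both lanes again and blot for Myc. Your tag is on the δ end, which is essential, because a tag at the other end would follow the big band whatever happened. If the 180 kDa band lights up, it contains uncut chains. Stop the gel early enough to see the 25 kDa region, where liberated tagged δ runs. A trace down there with a strong signal above means only a little cutting.

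Then weigh the protein. Give one portion 10 mM DTT overnight at 4 °C, leave another unreduced, desalt them, and collect linear-mode MALDI-TOF spectra in sinapinic acid. Compare one spectrum with the other. The sequence mass won't help, because sugars can add tens of kilodaltons. Uncut protein will give practically the same mass twice.

Do your two tests agree? If not, repeat with a denaturant, since a disulphide that escaped reduction can hide a cut. Even when they agree, don't quote an exact percentage.

Uncut protein still binds gabapentin, so your project can go ahead, though it may not regulate channels like the processed native subunit. And if you change the host or truncation, test again, because our expectation rests on a narrow range of constructs.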